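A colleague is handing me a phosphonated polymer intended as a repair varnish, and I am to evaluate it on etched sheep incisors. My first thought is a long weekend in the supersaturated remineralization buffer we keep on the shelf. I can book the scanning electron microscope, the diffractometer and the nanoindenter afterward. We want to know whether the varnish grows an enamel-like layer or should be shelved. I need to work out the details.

Mineral on an incubated tooth comes from calcium and phosphate in the surrounding liquid. A coating may steer its growth, but whatever I see will be the joint product of varnish and liquid.

That matters because two related peptide coatings on bovine enamel give ordered layers in artificial saliva and disordered ones after three days in buffer. I have a polymer and sheep teeth, so I cannot claim the same will happen. It is still reason enough to distrust a negative result from my weekend plan. I could dilute the buffer, but that would be a gamble on precipitation being the culprit, when missing growth modifiers are also plausible.

First, I will set aside sound and etched-only pieces to define the hardness lost. The remaining etched pieces will get the varnish, the polymer without phosphonate groups, or nothing. I will also try to obtain an effective peptide, applied preassembled at 25 µM for 12 hours. The polymer will need its own dose.

Second, and most importantly, I will incubate these groups for six days at 37 °C in Gladness artificial saliva, putting in fresh solution every day. Since the system is new, I will run varnished and bare pieces in buffer for those six days too.

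Third, I will inspect cross-sections for a compact, oriented layer and use the nanoindenter to see how much hardness returns. I need several teeth per group to allow for scatter. The diffractometer cannot settle this, because even etched enamel gives hydroxyapatite peaks.

Finally, I will compare the media, which can guide my choice without explaining any difference. If buffer gives hard, ordered mineral only on varnished pieces, I can keep it. If only saliva does, I will switch. If nothing works, including the reference peptide, I will revisit the setup. I will shelve the varnish for these conditions if it fails in both media while the peptide succeeds beside it in saliva.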